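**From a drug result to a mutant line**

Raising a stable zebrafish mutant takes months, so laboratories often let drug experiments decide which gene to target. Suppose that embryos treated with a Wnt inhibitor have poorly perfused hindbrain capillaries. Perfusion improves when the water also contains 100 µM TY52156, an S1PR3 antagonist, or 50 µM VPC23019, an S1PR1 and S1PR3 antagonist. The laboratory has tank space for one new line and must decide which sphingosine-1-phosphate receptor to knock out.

A quick reading picks an s1pr3 gene, the target common to both labels, and probably spends those months on the wrong fish. The labels come from mammals. In zebrafish embryos, 100 µM TY52156 acts selectively on S1pr1, and 50 µM VPC23019 appears to block S1pr1, S1pr2, S1pr3a and S1pr5a. The better candidate is therefore s1pr1. Nor could a negative result with the S1PR2 antagonist JTE013 exclude S1pr2, since at 50 µM it fails to rescue overexpression of that receptor.

The evidence for these assignments is slim and includes no binding data, so verify them before committing tanks. Inject separate batches of one-cell embryos with mRNA for s1pr1 (150–300 pg), s1pr2 (20 pg), s1pr3a (300 pg) or s1pr5a (300 pg), adjusting until the defects are reproducible. Expose every batch to each drug or vehicle from 5.5 to 24 hours post fertilization, and compare the fractions affected. A drug that rescues only one batch identifies the candidate gene. Raise the line once transient CRISPR knockout of that gene also improves lumen formation under Wnt inhibition, even partly.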